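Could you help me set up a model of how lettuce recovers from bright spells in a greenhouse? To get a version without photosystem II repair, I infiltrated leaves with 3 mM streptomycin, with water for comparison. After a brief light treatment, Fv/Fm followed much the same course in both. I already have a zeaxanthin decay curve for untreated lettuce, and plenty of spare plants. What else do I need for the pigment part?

You need a separate decay curve for the streptomycin leaves. The drug can slow zeaxanthin removal despite matching Fv/Fm and a nuclear-encoded epoxidase, perhaps as a consequence of blocking repair itself. Your untreated curve could therefore make recovery too fast.

Repeat both treatments, freezing tissue before exposure, immediately afterwards, and across four hours at 10–20 µmol photons m⁻² s⁻¹. Quantify zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by HPLC, then fit the decline of 100 × (Z + 0.5A)/(V + A + Z) for each treatment. Evidence covers few species, so let this comparison decide for lettuce.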